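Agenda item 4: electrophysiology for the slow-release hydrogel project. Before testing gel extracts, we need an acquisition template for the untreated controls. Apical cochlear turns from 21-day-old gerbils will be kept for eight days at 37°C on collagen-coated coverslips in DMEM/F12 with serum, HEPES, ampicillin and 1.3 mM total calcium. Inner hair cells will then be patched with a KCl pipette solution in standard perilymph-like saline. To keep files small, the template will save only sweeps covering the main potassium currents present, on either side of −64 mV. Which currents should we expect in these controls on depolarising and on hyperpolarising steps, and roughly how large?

Our usual expectations come from freshly dissected cells. At three weeks, gerbil inner hair cells have a fast BK current of many nanoamps, a slower delayed rectifier, and a small KCNQ current that is already open at rest and deactivates on hyperpolarisation. Those cells were in a working ear an hour earlier, though, so we need to ask whether eight days in a dish preserves whatever maintains that pattern.

Temperature and serum should support channel turnover, and ampicillin lacks the transducer block and toxicity of aminoglycosides. Our recording solutions are conventional and would not hide BK. The bigger difference is at the hair bundle. In the animal it faces potassium-rich endolymph with only tens of micromolar calcium, and the endocochlear potential helps drive a standing depolarising current. In our medium that potential is gone, and 1.3 mM calcium closes many of the transducer channels normally open at rest. Any tip links lost during culture would reduce the current further.

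That matters because the mature channel pattern appears to need continuing transduction to maintain it. Eight days is ample time to replace membrane proteins, so having matured before dissection may not protect these cells. We would expect them to drift towards the prehearing pattern, losing BK and KCNQ, keeping the delayed rectifier and regaining an inward rectifier. A template built around fast adult currents could then miss the main signals.

We should expect immature-like controls: a slow delayed rectifier of roughly 2–5 nA near 0 mV, and an inward rectifier of a few hundred picoamps near −120 mV, with little BK or KCNQ current. Reversion is more likely than not, but unproven here, and the amplitudes are approximate. We will save 200 ms steps from −124 to +36 mV, including their onsets.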